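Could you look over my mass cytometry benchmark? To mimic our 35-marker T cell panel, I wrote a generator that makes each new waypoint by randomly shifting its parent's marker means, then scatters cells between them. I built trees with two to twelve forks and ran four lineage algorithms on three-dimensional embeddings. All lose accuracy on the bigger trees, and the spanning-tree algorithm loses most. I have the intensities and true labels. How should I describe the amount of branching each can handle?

Verify that your generated branches stay apart before assigning any algorithm a branching limit. Random shifts can carry a new branch back towards an older one, and every added fork creates more opportunities. A spanning tree can be rewired by one such shortcut, while another algorithm may barely react. Your curves could therefore mix sensitivity to overlap with sensitivity to complexity.

Build a nearest-neighbour graph on the transformed intensities of all 35 markers. Divide the number of edges linking branches that share no fork by the total number of edges, then do likewise in each embedding. High values throughout point to the generator. High values only after reduction point to the embedding, so try more dimensions. This score is unvalidated, so also inspect plots coloured by true branch.

Plot the score against fork count, and make your main comparison where shortcuts are scarce. Present the remaining trees separately. Then rerun with a differently built generator, screened identically, keeping cells per branch fixed. If the decline survives on cleanly separated trees from both, you can report it as difficulty with branching.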